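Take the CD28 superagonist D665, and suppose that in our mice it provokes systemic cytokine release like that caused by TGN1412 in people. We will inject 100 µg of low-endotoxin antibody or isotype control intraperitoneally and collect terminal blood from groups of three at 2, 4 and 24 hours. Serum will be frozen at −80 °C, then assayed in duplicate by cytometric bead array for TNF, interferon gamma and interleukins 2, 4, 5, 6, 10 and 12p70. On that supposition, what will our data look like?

A CD28 superagonist cross-links CD28 and activates T cells without their specific antigen, so many cells respond almost together. In a TGN1412-like reaction, TNF rises first, within roughly an hour or two, followed closely by IL-2, interferon gamma, IL-6 and IL-10. Antibody injected intraperitoneally enters the circulation over the first few hours, so we expect a similar sequence, perhaps slightly delayed and broadened.

Could a storm fall between our bleeds? An early one would have to finish by 2 hours, while antibody is still being absorbed. A late one would have to begin after 4 hours and vanish by 24, or wait more than a day to start. Neither resembles the reaction we are supposing, which begins rapidly and keeps several cytokines high for many hours. Individual cytokines clear quickly, but the antibody persists and production continues. We may miss the exact TNF peak, but we will still see the storm.

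At 2 hours, we therefore expect TNF and IL-2 to be far above control levels, with interferon gamma and IL-6 already climbing. At 4 hours, the response should be at its broadest, with high interferon gamma, IL-6, IL-2 and IL-10, while TNF may be starting to fall. IL-4 and IL-5 should show smaller increases, and IL-12p70 will probably change least. As a rough estimate, the leading cytokines will reach hundreds to thousands of pg/mL, and some sera may need dilution. By 24 hours, TNF and IL-2 should have dropped substantially, although interferon gamma, IL-6 and IL-10 may remain elevated.

Our isotype controls should stay near or below the detection limits throughout. Duplicate wells should agree closely, while individual treated mice may differ severalfold. Even with three per group, we will see an unmistakable early surge of multiple cytokines, with the strongest roughly tens to hundreds of times above control or more.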